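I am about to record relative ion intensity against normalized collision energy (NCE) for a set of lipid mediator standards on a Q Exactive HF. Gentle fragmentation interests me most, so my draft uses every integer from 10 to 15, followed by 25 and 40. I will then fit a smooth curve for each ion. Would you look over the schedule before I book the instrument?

Move most of your low settings upward. Mediator curves on the HF are often flat until roughly NCE 18, so six of your eight points may be duplicates, while the early changes go unsampled.

First acquire replicates at 10, 18 and 20. When 10 matches 18 within scatter, skip everything between and continue with 22, 24, 27, 32 and 40. Should 20 match too, search higher for the first change and concentrate there. Restore lower settings only if 10 and 18 differ. Fit and predict only where the plateau has ended.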